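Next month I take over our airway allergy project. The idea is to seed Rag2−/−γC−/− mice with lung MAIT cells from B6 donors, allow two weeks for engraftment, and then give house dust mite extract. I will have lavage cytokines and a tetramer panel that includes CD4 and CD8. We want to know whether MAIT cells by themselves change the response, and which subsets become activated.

"By themselves" is the demanding part. Even if conventional T cells are under 1% of my sort, they'll be approaching a tenth at challenge, and lavage won't tell me who made a cytokine.

My instinct is to avoid anti-CD4 and anti-CD8, since I want MAIT cells bearing those markers. But after a short early course, the established graft still has CD4+, CD8+ and double-negative MAIT cells, at much the same overall frequency, and conventional cells are undetectable. That doesn't prove no MAIT cells die, so I need absolute counts.

I'll inject 10^5 cells intravenously, then give 0.1 mg of each antibody intraperitoneally on days 2 and 6, with nothing further. First I'll share one sort between treated and untreated mice and compare tetramer-negative T cells and subset numbers at two weeks. A blank CD4 or CD8 channel means checking for masking before calling it loss. Lavage cytokines also need an antibody-only group.

If the pilot is clean, I'll challenge treated mice, score activation in all three subsets, and report any change in their numbers.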